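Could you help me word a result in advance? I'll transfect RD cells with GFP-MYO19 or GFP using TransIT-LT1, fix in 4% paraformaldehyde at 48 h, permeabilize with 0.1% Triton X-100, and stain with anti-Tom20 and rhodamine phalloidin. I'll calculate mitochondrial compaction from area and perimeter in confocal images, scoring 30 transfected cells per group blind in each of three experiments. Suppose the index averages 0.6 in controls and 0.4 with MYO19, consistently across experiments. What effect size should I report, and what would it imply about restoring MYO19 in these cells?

I get a difference of 0.2 index units, or one third of the control value, so I want to see whether anything between the plasmid and that number distorts it.

The plasmid reaches only some cells, but only transfected cells are scored, so their untransfected neighbours do not dilute the effect. Both groups experience the reagent and GFP. Could permeabilization wash out soluble GFP and change which controls get picked? Paraformaldehyde comes first and should retain plenty for identification, so I doubt that matters.

Next, the mitochondria are fixed and outlined by Tom20, independently of the GFP signal. Thresholding could lose thin peripheral tubules or merge crowded ones, changing area and perimeter. To create a consistent one-third drop, though, staining or segmentation would have to differ substantially between groups. With identical processing, a real change in arrangement is likelier. The index can respond to both dispersal and mitochondrial shape, so I would call it compaction and let the images show which changed.

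That leaves what the added protein represents. It joins whatever MYO19 the cells already make, at a level set by transient transfection. The comparison shows what supplying MYO19 does. Calling that restoration also requires that RD cells start out deficient, and claiming a return to normal requires a normal reference. Neither affects the measured difference.

I would write: “GFP-MYO19 expression reduced the mitochondrial compaction index in transfected RD cells from 0.6 to 0.4 relative to GFP alone, a decrease of 0.2 units (about 33%; three independent experiments, 30 cells per group in each).” I would add a confidence interval from the three experiment-level differences. If MYO19 is known to be low in these cells, the result supports the idea that restoring it loosens the mitochondrial network, although expression at physiological levels need not produce the same 33%.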